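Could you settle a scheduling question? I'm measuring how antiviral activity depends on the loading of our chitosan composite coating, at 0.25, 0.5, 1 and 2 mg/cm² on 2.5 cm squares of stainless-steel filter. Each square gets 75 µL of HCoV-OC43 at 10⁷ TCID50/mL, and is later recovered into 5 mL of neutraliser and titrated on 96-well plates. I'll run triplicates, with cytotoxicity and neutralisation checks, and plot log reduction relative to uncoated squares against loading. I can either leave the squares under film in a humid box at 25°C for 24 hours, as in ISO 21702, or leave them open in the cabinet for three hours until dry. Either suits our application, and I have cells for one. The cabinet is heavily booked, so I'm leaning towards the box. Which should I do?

What you need is a curve, so the better exposure is the one more likely to leave your four loadings at different, measurable titres. Each square receives 7.5 × 10⁵ TCID50, which gives 1.5 × 10⁵ per mL in the neutraliser if recovery is perfect. Assuming a typical detection limit of about 30 per mL, you have at most 3.7 logs to work with. Incomplete recovery, decay on bare steel and any cytotoxicity will all narrow that.

The box has real attractions, since it follows a standard and avoids drying losses. But you don't need ISO conditions for your application, and 24 hours of wet contact gives even the lightest coating a long time to bind or inactivate virus. If 0.25 mg/cm² uses up the window, all four loadings will read as greater than the same value. I can't tell whether your coating is that potent, but triplicates and neutralisation checks would not rescue that result, and you have no cells for a repeat. A full day also allows more spontaneous decay in the controls, and more time for coating to leach into the inoculum.

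Would the cabinet fail in its own way? Drying will cost some titre, but your uncoated squares account for that, and assuming a loss of about one log, you would still have up to 2.7 logs available. Coated and bare filters might dry at different rates, which could add scatter, though that is also part of how they would perform in use. The strongest objection is that three hours might be too short to show anything. However, evaporation concentrates the virus onto the coating, and you span an eightfold range of loading, so a useful material has a fair chance of showing activity at the upper end. Even small reductions would be measured values, whereas complete inactivation gives you only bounds.

The risk of flattening the curve matters more than the awkward booking. I am moderately confident that the shorter exposure will be more informative, so book the cabinet and do the three-hour open drying. Intersperse coated and uncoated squares so that airflow differences don't track loading.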